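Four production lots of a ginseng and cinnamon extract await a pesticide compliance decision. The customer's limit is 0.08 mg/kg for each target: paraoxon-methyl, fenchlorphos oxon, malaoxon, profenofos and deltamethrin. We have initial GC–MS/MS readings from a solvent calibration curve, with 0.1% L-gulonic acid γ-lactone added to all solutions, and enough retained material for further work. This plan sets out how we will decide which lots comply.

The main risk is a false pass for paraoxon-methyl or fenchlorphos oxon. Matrix often enhances oxon signals by shielding active sites, but these two can fall to about half their solvent response despite protectant in both solutions. The lactone may itself cause this in combination with matrix, while improving profenofos and deltamethrin. Retention times, ion ratios and precision can all remain acceptable.

1. We will provisionally double the initial readings of these two compounds, treating anything above about 0.04 mg/kg as grounds to hold and requantify the lot. We will not double malaoxon or any result already compensated for matrix. The factor comes from one matrix in one laboratory, and the mechanism is unconfirmed, so our own recoveries will replace it.
2. We will check cleanup in this product, beginning with C18 and then aminopropyl eluted with ethyl acetate. PSA and bare silica risk substantial analyte losses.
3. We will make solvent standards, post-cleanup spikes and pre-extraction spikes corresponding to 0.04, 0.08 and 0.16 mg/kg. Each will be run in triplicate, both with and without the lactone.
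4. Their responses, less unspiked responses, will be A, B and C respectively. A substantially negative matrix effect, B/A − 1, will prompt a change of calibration or protectant. Poor preparation recovery, C/B, will prompt a change of extraction or cleanup.
5. We will choose conditions analyte by analyte, accepting R = C/A of 70–120% with RSD of 20% or less. Any change of protectant will trigger revalidation of all five targets.
6. For each failure, we will try a separate injection without protectant, matrix-matched standards or standard addition. A fresh, independent spike at 0.08 mg/kg must verify the remedy.
7. Unresolved analytes will be reported as not quantifiable, with measured/R given only as an estimate. A lot will comply only when validated results for all targets meet the limit.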